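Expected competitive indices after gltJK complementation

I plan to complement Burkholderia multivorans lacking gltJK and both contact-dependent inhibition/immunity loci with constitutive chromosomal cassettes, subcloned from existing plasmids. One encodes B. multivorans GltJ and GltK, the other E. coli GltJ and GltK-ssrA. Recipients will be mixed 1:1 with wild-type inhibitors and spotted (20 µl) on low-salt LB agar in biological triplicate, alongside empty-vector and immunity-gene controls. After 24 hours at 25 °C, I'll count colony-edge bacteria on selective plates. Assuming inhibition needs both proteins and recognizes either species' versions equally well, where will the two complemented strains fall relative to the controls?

Let's define the competitive index as the final inhibitor-to-recipient ratio divided by the starting ratio, so higher means more inhibition. Our empty-vector recipient lacks immunity, but it also lacks the GltJK entry route, so it should sit near 1. The cognate immunity control should sit there too. Restoring B. multivorans GltJK restores susceptibility and pushes the index well above both.

Equal recognition would put the E. coli version equally high, provided both proteins accumulate. But that cassette encodes GltK-ssrA, so we have carried over a degradation tag from the source plasmid. GltK's C terminus is expected to face the cytoplasm, where ClpXP and the membrane protease FtsH can reach it. Recognition of ssrA is well conserved, so we should expect Burkholderia to degrade the protein, and GltJ alone won't suffice.

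Could enough survive? Constitutive synthesis and growth at 25 °C may leave some GltK, and entry may need little, so partial susceptibility is possible. A weakened, adaptor-dependent tag such as the DAS variant could also be fairly stable, which makes the actual sequence worth checking. With a standard tag ending in LAA, however, substantial depletion is the likelier outcome.

We therefore expect the B. multivorans complement to give a high index, and the E. coli complement to fall near the empty-vector and immunity controls, or modestly above them. That gap would look like species specificity while really reflecting protein loss. Before comparing them, we should remove the tag and restore GltK's native stop codon. Under your assumptions, both complemented strains should then be inhibited similarly.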